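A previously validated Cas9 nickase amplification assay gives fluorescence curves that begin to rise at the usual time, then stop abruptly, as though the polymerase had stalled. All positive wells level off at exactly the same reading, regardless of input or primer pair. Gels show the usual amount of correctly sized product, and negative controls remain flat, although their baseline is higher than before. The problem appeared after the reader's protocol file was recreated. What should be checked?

Check the gain first, because the detector is almost certainly saturating. An identical ceiling, a raised baseline and normal product yield all point to clipped readings.

1. Inspect the raw values for the instrument's maximum or an overflow flag.
2. Reread a positive plate at lower gain. Differences between wells should reappear.
3. Compare the gain, exposure, filters and read height with an old run file, and restore those settings.

If no record survives, fix the gain so that a finished strong positive reads about 70 to 80% of full scale. Avoid automatic gain based on the dim starting wells. Existing positive and negative calls should stand, but the clipped plateaus cannot be recovered, and any fixed threshold needs rechecking.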